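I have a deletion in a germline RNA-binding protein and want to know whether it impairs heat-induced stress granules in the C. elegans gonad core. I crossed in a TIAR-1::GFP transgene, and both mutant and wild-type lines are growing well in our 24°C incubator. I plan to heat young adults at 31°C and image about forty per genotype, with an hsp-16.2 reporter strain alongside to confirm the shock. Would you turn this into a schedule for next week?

The customary approach is to grow germline reporters warm to prevent silencing, then trust a heat-shock reporter to validate the experiment. The flaw is that worms reared at 24°C rarely make large core granules, even though hsp-16.2 is induced and oocyte granules appear. Both of your genotypes could look nearly blank, hiding a real defect. Rear them at 20°C instead.

1. Check that your marker stays visible at 20°C. If it silences, use a TIAR-1 knock-in or stain for CGH-1.
2. Let both lines hatch at 20°C, plate the L1s on food on Monday, and log the incubator's measured temperature. Do not substitute warm-grown L4s cooled overnight, since that may not restore the response.
3. On Wednesday, pick mid-L4 larvae by appearance and leave them at 20°C for 18–20 hours.
4. On Thursday, put sealed, seeded plates in a 31°C water bath for three hours. Keep unheated plates of each genotype at 20°C.
5. Image straight away, staggering the plates if needed. The granules dissolve over about four hours of recovery.
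6. Assign each core to the large, small or no-granule class, ignoring perinuclear P granules. Take your size cutoffs from pilot images of heated and unheated wild type grown at 20°C. Record oocytes separately, because their granules have different requirements.
7. Compare the fraction with large core granules between genotypes.

Before interpreting the mutant, confirm that roughly nine in ten heated wild-type animals have large granules and that no more than about one in twenty unheated animals do. If wild-type oocytes respond while the cores stay diffuse, look at the incubator log before adding more heat.

The rearing effect rests on one laboratory's work with one heat regimen, and its mechanism is unknown. You can check it by heating a plate of your existing 24°C wild type in the same bath.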